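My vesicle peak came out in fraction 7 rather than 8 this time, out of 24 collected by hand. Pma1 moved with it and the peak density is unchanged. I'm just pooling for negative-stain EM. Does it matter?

No, it doesn't matter. A shift of one fraction in 24 is normal with hand collection, and Pma1 moving with the peak at the same density says it's the same material. Pool around fraction 7, using the same width as usual.

Before making grids, remove the gradient medium by dilution and pelleting or by buffer exchange, since it interferes with staining. Resuspend gently and use the vesicles fresh.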